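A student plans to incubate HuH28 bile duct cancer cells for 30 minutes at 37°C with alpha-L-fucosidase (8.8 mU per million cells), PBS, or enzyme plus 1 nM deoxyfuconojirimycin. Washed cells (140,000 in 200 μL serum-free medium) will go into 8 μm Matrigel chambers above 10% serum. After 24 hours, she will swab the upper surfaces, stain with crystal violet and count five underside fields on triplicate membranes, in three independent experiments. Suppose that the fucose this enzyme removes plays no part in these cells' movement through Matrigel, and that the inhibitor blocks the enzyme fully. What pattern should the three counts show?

I'm counting cells on the underside of a membrane, so I'll follow them there. They first spend 30 minutes with enzyme, which releases some surface fucose. By assumption, that doesn't affect movement, and in the inhibited sample it doesn't happen at all. Washing carries away free sugar, inhibitor and nearly all the enzyme, so little remains to act on the Matrigel or serum. Some cells stay behind in the tubes, but loading 140,000 after washing evens out that loss.

Each loaded cell can then die, stay on top, cross or divide. Could the enzyme lower the count by killing cells or slowing division? To produce a convincing drop of, say, 30%, it would have to disable roughly that share of them. Trimming terminal sugars for half an hour is mild, and I see no reason to expect such damage. HuH28 cells also grow slowly, and those on top have no serum of their own, so there is little division to suppress in 24 hours. A viability count at loading would cover immediate killing.

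I also wonder about salts or contaminating enzymes in the preparation. These would affect both enzyme groups, lowering them together relative to PBS. With a diluted, purified enzyme and a brief exposure followed by washing, I expect little effect.

Finally, swabbing removes cells that stayed above, a few that crossed may drop into the well, and crystal violet stains those still attached. For these steps to bias the count, treatment would have to change underside adhesion substantially a day later, while the cells have been renewing their surface glycoproteins. That seems unlikely.

I therefore expect about the same count in all three groups. With PBS set to 100%, both enzyme alone and enzyme plus deoxyfuconojirimycin should lie near 100%, within ordinary chamber scatter, with no reduction for the inhibitor to reverse.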